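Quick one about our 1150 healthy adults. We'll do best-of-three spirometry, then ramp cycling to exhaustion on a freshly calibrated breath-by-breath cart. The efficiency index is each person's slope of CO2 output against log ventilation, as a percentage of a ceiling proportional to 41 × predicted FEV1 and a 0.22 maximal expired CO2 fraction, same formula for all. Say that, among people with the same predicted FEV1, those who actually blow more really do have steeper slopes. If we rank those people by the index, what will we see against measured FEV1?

The thing to check is whether the ceiling cancels the effect you're looking for. It could if it used measured FEV1, because people who blow more would then get a bigger denominator too. Yours uses predicted FEV1, and 41 and 0.22 are constants, so people with the same prediction all have the same ceiling. Ranking them by the index is therefore exactly the same as ranking them by raw slope, and you've said that slopes are steeper in those who blow more. You'll see the index rise with measured FEV1, with some individual scatter, and the top-ranked people will tend to be those with the highest FEV1 as a percentage of predicted.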